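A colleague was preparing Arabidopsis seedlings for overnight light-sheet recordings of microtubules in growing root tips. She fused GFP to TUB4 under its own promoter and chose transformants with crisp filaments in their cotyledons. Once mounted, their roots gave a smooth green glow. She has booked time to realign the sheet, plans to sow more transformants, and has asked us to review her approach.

Rebuild the reporter with alanine replacing Thr166, numbered from tubulin's initiator methionine, and keep the native promoter and N-terminal GFP. The glow is expected on any microscope, because wild-type GFP-TUB4 enters shoot microtubules while remaining cytosolic in roots. Realignment cannot fix that, and further transformants will probably look alike. The T166A substitution lets the fusion label root microtubules strongly. She should select the new lines by their root tips. No growth defects have been reported, but the evidence is qualitative, so she should compare elongation and twisting with untransformed seedlings.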